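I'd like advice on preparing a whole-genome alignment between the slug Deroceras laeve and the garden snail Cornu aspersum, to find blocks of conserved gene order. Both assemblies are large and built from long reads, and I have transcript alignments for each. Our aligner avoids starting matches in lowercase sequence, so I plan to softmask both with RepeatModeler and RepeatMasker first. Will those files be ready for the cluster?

Search for tandem repeats before you launch. In the slug assembly, your pipeline flags almost no satellites and leaves most tandem sequence in uppercase, where your aligner can start matches. Tandem Repeats Finder (TRF) marks over a quarter of the assembly beyond that mask. The snail's shortfall may be quite different, so give it its own search.

For each genome, finish RepeatMasker, write a scratch copy with interspersed repeats changed to Ns, and run standalone TRF on it, keeping a note of the options. Collapse overlapping hits and join them with all the RepeatMasker intervals. Divide the length of this union by assembly length for your repeat total. Subtract RepeatMasker's coverage, counting simple and low-complexity hits, to see what your planned mask leaves out.

The extra coverage does not guarantee a better alignment, so treat a much larger mask as a trial. Softmask the union on one chromosome of the original assembly and compare the added intervals with your transcript-supported coding exons. If those exons mostly stay clear, mask the remaining chromosomes and start the alignment.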